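A pattern flashed after a digit can hide some digits better than others. If observers sort the digits by two rules, the rule that groups the hidden ones scores higher, probably because seeing nothing hints at the answer.

In brain imaging, smoothing confined by anatomy averages fewer image elements than ordinary smoothing of equal width. Where the accuracy score penalises averaging, it can win just by doing less. Both scores carry a second ingredient, and whatever has more of it gets undue credit.

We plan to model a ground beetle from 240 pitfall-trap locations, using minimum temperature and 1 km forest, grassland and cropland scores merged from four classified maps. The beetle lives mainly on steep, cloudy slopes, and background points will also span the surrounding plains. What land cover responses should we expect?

These scores also have two ingredients, cover and agreement among maps. Agreement raises a pixel's leading score as light averaging raises accuracy, and the plains may enjoy that advantage, since rugged, cloudy ground is often classified less well. Disagreement scatters the slopes' scores across classes. Suitability may therefore fall with all three, suggesting a beetle that avoids everything when the model is tracking uncertainty. Unlike image smoothing, agreement isn't ours to adjust, so we have to locate the problem.

1. Tabulate response directions, noting whether contrasting classes all decline.
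2. Take each pixel's highest class score as its certainty. Include unmodelled land classes, but exclude open water.
3. Map certainty beside suitability, and compare presences with background points.
4. If suitable sites have low certainty, withhold avoidance and edge claims until field data or finer, independent imagery show what is there.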